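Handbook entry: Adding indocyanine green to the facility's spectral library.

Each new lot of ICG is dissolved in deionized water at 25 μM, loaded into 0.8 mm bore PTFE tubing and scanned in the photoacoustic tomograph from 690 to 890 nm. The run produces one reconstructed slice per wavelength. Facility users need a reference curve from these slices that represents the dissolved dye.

1. Prepare copper and nickel sulfate at the lot's peak absorbance, and record all three cuvette spectra, A. These stable salts reveal instrument error.
2. Scan them with the dye and water in identical tubing under similar light, so that conditions are shared.
3. **View the slices before outlining anything.** ICG adsorbs from water onto PTFE and appears to aggregate, forming a ring while the salts form discs. Expect its bands to become more alike in height and its peak to lie about 20 nm redder, even after energy correction. Rings throughout suggest bandwidth or reconstruction instead.
4. Include the wall in each mean and subtract background to obtain S, because central regions miss bound dye.
5. Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ) to cancel the scanner's response.
6. Verify nickel against its cuvette shape, because copper agrees by definition. If only ICG disagrees, investigate dye and container.
7. Reject ringed, shifted entries, since they misrepresent dissolved dye and the offset is too uncertain to subtract. Other tubing may help, but confirm a filled slice and cuvette agreement before filing.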